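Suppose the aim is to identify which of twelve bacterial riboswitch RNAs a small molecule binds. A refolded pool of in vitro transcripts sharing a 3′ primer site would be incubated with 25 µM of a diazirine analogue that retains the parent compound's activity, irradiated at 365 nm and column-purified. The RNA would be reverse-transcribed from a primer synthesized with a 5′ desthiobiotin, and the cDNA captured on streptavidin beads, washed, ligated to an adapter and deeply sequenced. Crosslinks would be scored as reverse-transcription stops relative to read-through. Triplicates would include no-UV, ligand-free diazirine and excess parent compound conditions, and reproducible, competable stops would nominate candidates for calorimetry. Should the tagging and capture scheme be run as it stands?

Let's follow the tag first. It's on the primer, so the beads will collect cDNA whether or not its template was crosslinked, and there's no enrichment for binding events. But you're scoring stops relative to read-through, so you need both kinds of product. Capturing everything keeps that denominator.

Can you see crosslinks without enrichment, then? With only twelve RNAs, a few million reads give on the order of a hundred thousand per transcript. Even a stop in half a percent of molecules would give hundreds of reads, so the limit is more likely to be background stopping than counting. The no-UV samples measure stops from structure and degradation, and the ligand-free diazirine covers irradiation damage and nonspecific labeling.

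Could the tag disturb binding or get damaged by the light? It only arrives after irradiation and purification, so no. Desthiobiotin does bind streptavidin reversibly, but it holds well through ordinary washes, and there's no biotinylated ligand here to compete with it. Any loss should also be similar across conditions, since every cDNA carries the same tag.

Unextended primer will bind the beads too, and may ligate to the adapter. That costs reads, but those products have no insert and can't be mistaken for internal stops, and a pool this small leaves depth to spare. Ligation will favor some cDNA ends, although you're comparing the same position across conditions, so that bias should largely cancel.

What about the parent compound stabilizing a fold and changing the stops by itself? The column should remove free compound before reverse transcription, and a stabilized fold would tend to add stops, whereas you're looking for UV-dependent ones that disappear with competition. A true binder could still crosslink poorly and be missed, but you're nominating candidates, and calorimetry will test them.

None of that calls for a change, so I'd run the tagging and capture scheme as it stands.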